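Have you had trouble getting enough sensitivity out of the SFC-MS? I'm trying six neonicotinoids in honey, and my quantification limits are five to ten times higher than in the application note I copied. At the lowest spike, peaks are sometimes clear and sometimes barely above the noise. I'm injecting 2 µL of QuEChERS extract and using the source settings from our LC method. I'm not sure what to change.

My best bet is the borrowed source settings and the make-up flow. Expanding CO2 cools the spray and leaves little liquid to ionise, which can give weak, erratic peaks.

Inject a solvent standard and an equally concentrated spiked blank extract six times each. If both are erratic, start with the first fix below. If only the extract is poor, go to the second, and if both are steady but weak, the third.

1. Stabilise the spray. Try methanol with 2 to 5% water and 5 mM ammonium formate as make-up, comparing 0.2, 0.4 and 0.6 mL/min. Retune probe position, voltage, gas and temperature with the SFC running. If signals still jump, check for backpressure fluctuations or a partly blocked transfer capillary. If only the earliest peaks jump, the spray may be pulsing in the CO2-rich start, so try more initial modifier if separation allows.

2. Reduce suppression from the honey. Add PSA clean-up, finish each run with a 40 to 50% modifier wash to clear sugars, and clean the source inlet. Use matrix-matched standards.

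3. Load more analyte. Try 4 to 5 µL if peak shape holds, or concentrate the extract fivefold. Keep it in acetonitrile, since water and methanol broaden early peaks.

If extracts spiked afterwards look fine but spiked honey doesn't, the loss is in extraction, so dissolve the honey fully in water first. Also check the note's mass spectrometer and concentration factor, as either could explain a fivefold gap.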